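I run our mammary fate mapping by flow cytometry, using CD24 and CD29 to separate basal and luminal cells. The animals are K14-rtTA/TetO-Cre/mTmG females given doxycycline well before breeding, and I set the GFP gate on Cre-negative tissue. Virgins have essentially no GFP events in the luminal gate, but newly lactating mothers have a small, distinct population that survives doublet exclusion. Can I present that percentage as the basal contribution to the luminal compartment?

Reporting that percentage would credit basal cells with luminal cells that probably recombined on their own. This driver can leak during pregnancy in the absence of doxycycline, however specific it looks in virgins. The resulting cells are truly green singlets, so gating cannot remove them, and Cre-negative tissue cannot reveal the problem.

The essential addition is a group of mothers with the full genotype that were never given doxycycline. Match their parity and lactation day to your traced animals, and use identical digestion and gates. For each mouse, divide GFP-positive luminal events by all luminal events. Then subtract the never-induced group's mean from the induced group's mean. Support for the leak is limited and qualitative, so only your own controls can tell you its size.

Fix one gland per animal as well, because dissociation destroys clone structure. Small luminal clones with no labeled basal neighbors favor a luminal origin.

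Describe the population as probable leak unless it clearly exceeds background. Even then, consider rare luminal labeling during the pulse before assigning it to basal cells.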